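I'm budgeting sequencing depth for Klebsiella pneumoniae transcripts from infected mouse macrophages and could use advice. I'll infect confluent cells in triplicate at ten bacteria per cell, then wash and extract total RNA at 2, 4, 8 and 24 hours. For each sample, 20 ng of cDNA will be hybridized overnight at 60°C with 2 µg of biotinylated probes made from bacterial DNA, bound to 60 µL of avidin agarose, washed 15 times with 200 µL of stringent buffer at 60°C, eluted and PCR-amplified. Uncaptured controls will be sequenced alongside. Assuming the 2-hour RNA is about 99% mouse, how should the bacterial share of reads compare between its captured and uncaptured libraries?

I start with about 0.2 ng of bacterial cDNA against 19.8 ng of mouse. Probe exceeds target ten-thousandfold overall, and even the roughly 13 ng of ribosomal probe comfortably exceeds bacterial ribosomal cDNA, so I don't expect probe to run out.

The harder contest is between recovery and carryover. If I recover half the bacterial material, I have 0.1 ng. Retaining just 0.5% of the mouse cDNA matches that, while 2% leaves the library only 20% bacterial. Reaching 95% would require carryover below roughly 0.03%.

Can the washes achieve that? Fifteen washes of about three bed volumes remove freely dissolved DNA very effectively, but do much less against base-paired material. Most mouse cDNA is ribosomal, and conserved stretches of cytoplasmic and mitochondrial rRNA can pair with those spare bacterial ribosomal probes. Stringency removes weak matches, but the best can survive at 60°C. Any shared adapters can also tether mouse fragments to captured ones. Carryover of a few tenths of a percent to a few percent seems plausible, and PCR will amplify it too.

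I therefore expect about 1% bacterial reads without capture and tens of percent with it, very roughly 20 to 70%, leaving a substantial mouse share. I would budget on 25% until a shallow pilot gives the real figure. Since perhaps only 5% of bacterial reads will be coding, one million coding reads would need roughly 80 million captured reads, against two billion uncaptured.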